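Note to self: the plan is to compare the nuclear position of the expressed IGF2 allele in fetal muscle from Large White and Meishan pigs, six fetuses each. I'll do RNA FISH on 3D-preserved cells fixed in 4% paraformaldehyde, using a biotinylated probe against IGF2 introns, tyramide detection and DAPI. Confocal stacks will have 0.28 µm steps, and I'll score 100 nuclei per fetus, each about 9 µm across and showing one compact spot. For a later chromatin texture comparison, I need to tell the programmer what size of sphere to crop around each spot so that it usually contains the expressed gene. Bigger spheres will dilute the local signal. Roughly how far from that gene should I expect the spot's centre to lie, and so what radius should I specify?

We can start from what an intronic probe sees. Introns are mostly removed and degraded near the transcription site, so with directly labelled probes we would typically expect the signal within about 0.3 µm of the gene. One compact spot fits the single active allele of imprinted IGF2, and gives us little reason to worry about dispersed RNA or choosing the wrong allele.

Our detection differs, though, because we image tyramide deposited on proteins around the probe. If it spreads evenly, the spot grows without its centre moving, so we should not treat spot width as positional error. However, nuclear protein and reagent access are uneven, and the deposit could be lopsided. Compactness argues against a large displacement without excluding a few hundred nanometres.

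Could the optics dominate? The 0.28 µm steps do not set our precision, since we can fit a bright spot's centre between slices. Paraformaldehyde fixation with preserved shape also makes gross distortion unlikely.

If we assume independent offsets of 0.3 µm from gene to RNA, 0.3 µm from deposition and 0.2 µm from localisation and colour registration, adding them in quadrature gives about 0.5 µm. That is a typical distance, so a sphere of that radius would miss the gene in a substantial fraction of nuclei. Doubling it should cover most cases while taking only about 1% of a 9 µm nucleus. Going to 1.5 µm would more than triple the cropped volume for probably little extra coverage.

We should therefore expect an offset of roughly 0.5 µm and specify a radius of 1 µm. I am moderately confident, since the deposition term is assumed. Before freezing that parameter, we should measure the offsets by sequential RNA and DNA FISH on a spare coverslip, keeping the denatured cells out of the texture analysis.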